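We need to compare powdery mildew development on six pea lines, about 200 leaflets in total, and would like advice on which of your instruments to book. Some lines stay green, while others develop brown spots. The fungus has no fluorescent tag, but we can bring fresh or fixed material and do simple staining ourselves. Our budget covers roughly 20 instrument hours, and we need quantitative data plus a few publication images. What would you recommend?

Book a motorised widefield microscope with brightfield and a colour camera, and bring fixed, stained material. Pea powdery mildew grows on the leaf surface and stains well, so you don't need a tag, and fixing lets you image matched time points whenever it suits you.

Photograph the leaflets fresh with a scale to record browning and visible mildew. Then clear leaflets or 1 cm discs, inoculated side up, on paper soaked in 3:1 ethanol and acetic acid, which avoids washing off loosely attached spores. Stain with trypan blue or Coomassie blue and mount in 50% glycerol. Sampling at about 48 hours and five to seven days gives you roughly 16 leaflets per line per time, ideally from at least six plants.

I would divide the hours like this:

- Spend 2 hours on a pilot with your most and least susceptible lines, before processing everything else.
- Allow 14 hours for data, or about four minutes per leaflet. Capture preset positions with short focus stacks, using 20x for early stages and 5x or 10x for colonies.
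- Keep 4 hours for repeats and publication images, using DIC at 40x for detail.

Score the images blind in Fiji on your own computer. At 48 hours, record the proportion of 50 to 100 germinated spores that have formed colonies, and later measure colony area and conidiophores per colony. Treat the plant as your replicate. Note whether brown cells lie beneath the fungus, and include uninoculated controls, because browning may be a resistance response, while a green leaflet could be either resistant or quietly colonised.

If the spots take several days to appear, collect the later sample from all lines about three days after they do, since scoring before tissue dies can miss resistance. Sparse inoculation can also delay browning in Arabidopsis, though pea may differ. If a spotted line scores as susceptible, check it beside your most susceptible line at a heavier dose, counting conidiophores per mm² because the colonies merge.

A slide scanner is better if your mounts are flat and unattended runs cost less. Epifluorescence with aniline blue is a useful addition if you want to see callose at failed penetration sites. Confocal is too slow for the full set, but is worth two of your final hours if you need 3D images of haustoria, stained with fluorescent wheat germ agglutinin.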